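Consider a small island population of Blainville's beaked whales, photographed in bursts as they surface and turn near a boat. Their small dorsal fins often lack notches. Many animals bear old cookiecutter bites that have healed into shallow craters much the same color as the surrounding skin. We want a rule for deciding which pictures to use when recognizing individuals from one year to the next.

Start with how each feature reaches the camera. A fin is nearly a flat plate. Turned through an angle θ from broadside, its apparent width shrinks roughly as cos θ, so outline matching should penalize angle.

A skin-colored crater is visible mainly through shading, which depends on surface slope, light, and viewpoint. Its visibility need not peak at broadside, and it does not require the fin to be in view. One shared cutoff would therefore reject informative pictures.

It follows that we should retain all frames with readable marks, at any angle or range, and compute two scores:

Body score = focus (1, 4, or 9) + contrast (1, 3, or 9).

Fin score = body score + angle (1, 2, or 9) + fin visibility (1 or 8).

Lower is better, and 12 or more is poor on either. A perfect oblique image earns 2 for the body but 12 for the fin, so only the first score should judge craters.

This argument supplies no optimal angle, and the shading explanation is only probable. Test it in this species by matching with and without oblique images.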